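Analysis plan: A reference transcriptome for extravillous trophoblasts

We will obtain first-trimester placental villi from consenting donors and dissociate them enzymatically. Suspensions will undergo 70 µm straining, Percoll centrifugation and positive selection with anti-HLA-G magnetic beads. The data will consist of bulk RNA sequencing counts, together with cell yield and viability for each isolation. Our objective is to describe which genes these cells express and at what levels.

Only samples cleaned before lysis will enter the analysis. Bead selection alone is insufficient because multinucleated pieces of syncytiotrophoblast, weakly positive for HLA-G, accompany the target cells and contribute disproportionate amounts of RNA.

As their frequency is not well established, we will classify several hundred objects from each eluate using bright-field microscopy and Hoechst staining. Large bodies containing multiple nuclei will be separated from the small mononucleated trophoblasts by micropipette. We will lyse the small-cell fraction after a repeat count confirms removal, and report both counts alongside the expression data.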